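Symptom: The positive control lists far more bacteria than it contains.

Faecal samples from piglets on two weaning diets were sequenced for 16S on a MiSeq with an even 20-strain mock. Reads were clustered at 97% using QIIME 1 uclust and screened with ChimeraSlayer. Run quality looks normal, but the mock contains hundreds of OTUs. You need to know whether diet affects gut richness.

Likely cause: Uclust can generate hundreds of spurious OTUs. Many are chimeras that escape screening because their parents are closely related or number more than two.

Caution: Do not tighten the abundance filter just to bring the control down to 20. Its plentiful strains withstand thresholds that remove rare gut bacteria, and a harsh setting can cost about half the observed faecal richness.

Remedy:

1. Strip out PhiX and other non-16S reads ahead of clustering and chimera screening.

2. Delete OTUs seen only once or twice in the whole dataset.

3. Set a provisional minimum summed count of 0.00005 × total reads. This grows harsher with study size: among 100 equally deep samples, an OTU unique to one piglet needs 0.5% of that animal's reads.

4. Hide the diet labels and list the OTUs retained per piglet and in the mock at several higher and lower settings. Stay at 0.005% unless it removes credible OTUs abundant in a few animals, in which case go lower.

5. Confirm that all mock strains appear, then align segments of the extras to their references. A switch of parent along a sequence indicates a chimera. A match to a piglet library suggests contamination.

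6. If the mock is still several-fold too rich, follow up contamination and rerun everything through UPARSE, mothur or a denoiser. This is usually the biggest improvement, often leaving around a dozen extras or fewer. Those surviving UPARSE are often cross-contaminants.

7. Estimate leakage from foreign reads in the control, and distrust trace detections. A whole-table filter cannot remove reads leaking from abundant OTUs.

8. Rarefy to a common depth and see whether the diet effect survives each cutoff. Compare only samples with the same primers, platform and processing.

Limits: The 0.005% figure is a convention, and the number of real taxa lost is uncertain. Labs disagree on whether light filtering is enough. Test yours by resequencing the mock and replicate faecal samples across runs.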